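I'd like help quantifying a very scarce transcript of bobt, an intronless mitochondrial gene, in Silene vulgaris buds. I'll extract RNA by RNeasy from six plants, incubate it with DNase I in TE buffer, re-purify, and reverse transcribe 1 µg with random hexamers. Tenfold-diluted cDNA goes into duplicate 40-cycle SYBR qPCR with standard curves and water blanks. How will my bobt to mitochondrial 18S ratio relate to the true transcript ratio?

I'll start with what comes off the RNeasy column. It is mostly RNA, but some DNA carries through, including mitochondrial DNA. Since bobt has no intron, its gene and its cDNA give the same amplicon and the same melt curve, so everything depends on the digestion.

That makes me look at the TE. It protects nucleic acids because its EDTA binds divalent metals, but DNase I needs magnesium and calcium to work. In TE with no added cations, I expect little or no digestion. Re-purification removes the enzyme and EDTA, but will not reliably remove the DNA. Diluting the cDNA tenfold dilutes both templates equally, and neither water blanks nor standard curves will reveal the carryover.

Would there be enough to matter? For mitochondrial 18S, almost certainly not, because the rRNA vastly outnumbers its gene. For a very scarce transcript, the position is different. DNA template equal to the bobt cDNA would double the estimate, and with incomplete reverse transcription and an ineffective digest, it could easily match or exceed that. The error therefore lands in the numerator and does not cancel.

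I expect your ratio to overestimate the true one, possibly many times over, and differences among plants may largely reflect DNA carryover. I would digest in the supplier's buffer containing magnesium and calcium, with the RNA eluted in water, and only then add EDTA or re-purify. I would also run a matched no-reverse-transcriptase control for every plant with the bobt primers. It should be negative or at least five cycles later than the cDNA, which corresponds to roughly 3% DNA contribution or less.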